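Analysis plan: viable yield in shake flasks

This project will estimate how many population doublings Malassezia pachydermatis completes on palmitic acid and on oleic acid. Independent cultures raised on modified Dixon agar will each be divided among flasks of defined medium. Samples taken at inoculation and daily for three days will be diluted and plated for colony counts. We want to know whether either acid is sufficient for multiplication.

The primary analysis will use flasks containing 1 mM fatty acid in 1% Tergitol NP-40, with no substitution of Nonidet P-40. We will not adopt Brij-58 from Saccharomyces practice, because starved Malassezia grows on neither acid in that carrier. Counting colonies would reproduce the same false negative as measuring turbidity.

Inocula will be collected in Tween-free water and shaken for three days at 33°C without lipid or detergent. Otherwise, residual lipid could fuel a few divisions and make an unsuitable carrier seem adequate.

For each flask, doublings will be calculated as log2(final count / starting count), using colony-forming units per ml. We will subtract the value for the matched Tergitol-only flask, which should show no increase. Samples will be examined for clumps, which lower counts.

Both acids are expected to support comparable growth. If palmitic acid fails although the starved inoculum recovers in Dixon medium, we will investigate the carrier before scoring any acid as negative. Generality across strains is untested, so a pilot will cross both detergents with the presence and absence of palmitic acid.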